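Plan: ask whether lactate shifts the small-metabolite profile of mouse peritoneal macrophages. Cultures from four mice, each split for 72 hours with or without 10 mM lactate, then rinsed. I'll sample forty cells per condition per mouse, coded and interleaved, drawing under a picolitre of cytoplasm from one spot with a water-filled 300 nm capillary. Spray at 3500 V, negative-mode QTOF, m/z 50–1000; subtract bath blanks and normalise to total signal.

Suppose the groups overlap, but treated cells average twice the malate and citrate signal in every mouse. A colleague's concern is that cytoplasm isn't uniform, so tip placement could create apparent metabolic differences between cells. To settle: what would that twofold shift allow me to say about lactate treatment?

My first thought is that capillary sampling grew up on large cells, such as plant cells, eggs and giant neurons. There the tip can target a distinct region, and the sample is plentiful enough to stand above background. A macrophage is only a picolitre or a few, so I need to ask how those assumptions carry over.

For tip placement, being small helps. Malate and citrate diffuse across a cell this size in roughly a second or less, so steep cytosolic gradients are hard to sustain, and the draw may be a sizeable fraction of the cell. I could still catch more mitochondria in one sample than another, which may contribute to the overlap. But to create a twofold mean shift, placement would have to favour richer material in treated cells systematically, across forty coded, interleaved cells per condition in each of four mice. I find that unlikely. Placement mainly adds scatter.

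Being small helps less with background, since carried-over bath and salts can affect ionisation and the total signal. Residual lactate is the obvious difference between groups, but rinsing and bath blanks limit it, and extra lactate would tend to enlarge the denominator, lowering normalised malate and citrate. For normalisation alone to double them, the total would have to halve in treated cells. I have no reason to expect that, and it would be obvious in the raw totals and as a parallel rise in unrelated peaks.

I would therefore say that 72 hours of 10 mM lactate treatment reproducibly shifts the sampled metabolite profile, roughly doubling the average relative malate and citrate signals. That fits lactate feeding the TCA cycle, although it does not measure flux or absolute concentration, and mass alone does not separate citrate from isocitrate. Your colleague's concern limits what I could say about differences between individual cells, but the treatment effect stands.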